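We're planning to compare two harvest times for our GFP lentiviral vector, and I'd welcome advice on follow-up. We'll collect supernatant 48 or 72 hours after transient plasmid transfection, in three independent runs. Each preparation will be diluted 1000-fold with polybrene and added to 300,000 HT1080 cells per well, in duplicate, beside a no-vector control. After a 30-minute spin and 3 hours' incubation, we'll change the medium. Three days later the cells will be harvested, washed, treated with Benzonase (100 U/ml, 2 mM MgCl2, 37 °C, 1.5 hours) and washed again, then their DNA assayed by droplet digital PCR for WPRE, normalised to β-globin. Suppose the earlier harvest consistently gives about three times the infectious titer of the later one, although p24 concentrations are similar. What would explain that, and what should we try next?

The first thing I'd consider is leftover transfer plasmid, which also carries WPRE and could differ between harvests. To create a threefold gap, though, it would have to supply at least two thirds of the early signal. After 1000-fold dilution, a medium change, three days of growth, washes and Benzonase, that is unlikely. Unintegrated vector DNA can also raise a day-three titer, but it requires entry and reverse transcription and should inflate both harvests similarly.

Spent medium could inhibit transduction, but your dilution makes that improbable too. Meanwhile, p24 measures capsid protein whether or not it belongs to a working particle, so similar p24 is quite compatible with different titers.

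The likeliest explanation is that the later harvest really has about a third of the infectivity per unit of p24. Vector decays at 37 °C with a half-life of roughly hours to a day, while p24 persists. With little fresh production, a 15-hour half-life would account for your whole difference. Ageing producer cells and acidifying medium may also yield more defective particles and free p24.

I'd use the 48-hour harvest for now. Next, hold cell-free 48-hour supernatant at 37 °C for another day and titer it against a promptly frozen aliquot, with both given one freeze-thaw. In parallel, refeed producers at 48 hours and collect at 72. A roughly threefold loss in the held sample would point to decay, while poor infectivity after refeeding would point to declining production quality. If refeeding restores infectivity, pool sequential harvests. GFP flow cytometry would provide a convenient confirmation.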